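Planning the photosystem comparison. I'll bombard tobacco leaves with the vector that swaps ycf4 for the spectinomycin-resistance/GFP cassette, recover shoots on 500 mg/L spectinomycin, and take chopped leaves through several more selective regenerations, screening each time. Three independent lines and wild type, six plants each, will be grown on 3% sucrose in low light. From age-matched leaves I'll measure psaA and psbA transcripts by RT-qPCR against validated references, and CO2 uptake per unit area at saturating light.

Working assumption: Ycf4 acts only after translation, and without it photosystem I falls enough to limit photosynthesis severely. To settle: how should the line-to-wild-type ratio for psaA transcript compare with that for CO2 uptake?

Let's start with the genomes we have to replace. A leaf cell holds roughly a hundred chloroplasts and thousands of plastid genomes, and a resistant shoot can still carry wild-type copies. Could those supply enough Ycf4 to hide the defect? An assembly factor is reused, so a sizeable minority might. However, each regeneration passes through a few founder cells with far fewer genomes, followed by many divisions that sort them. Spectinomycin favours the cassette, while sucrose and low light remove most of the advantage of keeping ycf4. After several screened rounds, substantial rescue in all three lines is unlikely. We should confirm loss by Southern blot, since GFP only shows that the cassette is present.

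Next we ask what limits each readout. Saturating light removes photon supply as a limit, and spare photosystem I capacity could absorb a modest loss, but our assumption puts us beyond that margin. Wild type might fix roughly 5 to 10 µmol CO2 per square metre per second, against respiration of roughly 1. If gross fixation falls to a fifth, net uptake is only about 0 to 1. Meanwhile, Ycf4 acts downstream of the message, so psaA RNA need not fall. Secondary stress might shift it modestly, but sucrose and low light soften that effect, and psbA helps reveal any general plastid decline.

We therefore expect the psaA ratio to stay near 1, as should psbA, and to be much higher than the CO2 uptake ratio, which should fall far below 1 and could approach zero.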